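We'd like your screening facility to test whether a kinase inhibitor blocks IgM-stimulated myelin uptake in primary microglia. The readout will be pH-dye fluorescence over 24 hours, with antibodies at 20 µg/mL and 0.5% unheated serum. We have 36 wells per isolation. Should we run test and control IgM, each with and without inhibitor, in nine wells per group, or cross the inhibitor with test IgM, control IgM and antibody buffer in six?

Your first design defines stimulation as the gap between two treated groups, then asks whether a drug closes it. But a gap can open or close from either side. If the reference treatment restrains the process, part of the apparent stimulation is really that restraint, and a drug that relieves it will look like a blocker.

Control IgM can restrain 24-hour myelin uptake in primary microglia, although the evidence is limited to one product. The pathway is unknown, so we can't say whether your inhibitor would touch it. You could end up assigning the kinase a role in antibody-driven uptake when the antibody had never raised uptake at all. Nine wells per group would do nothing to prevent that.

Choose the second design. The isotype may be active, so stimulation must be measured from the buffer wells, leaving the isotype to test specificity. All six groups should share a plate and receive cells and myelin, with matched inhibitor solvent and preservative-free buffers. Send at least three independent isolations. We'll report test/buffer, control/buffer and test/control, with and without inhibitor, using log ratios for the confidence intervals. First confirm that the intervals for both test ratios lie above 1 without the drug, and then judge blockade by whether the drug reduces test/buffer.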